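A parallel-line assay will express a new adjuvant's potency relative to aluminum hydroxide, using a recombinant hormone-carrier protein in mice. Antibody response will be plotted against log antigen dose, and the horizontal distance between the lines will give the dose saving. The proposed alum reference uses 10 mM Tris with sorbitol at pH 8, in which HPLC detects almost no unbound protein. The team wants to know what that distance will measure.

Let response be y = a + b log(kD), where D is antigen dose and k is formulation potency. Equal responses require equal kD, so the dose saving is R = k(new)/k(alum). Anything that halves alum's potency therefore doubles R.

HPLC supplies only the bound fraction, 1 − free/total. This does not determine k, which can fall at low ionic strength while binding stays nearly complete.

Ionic strength is I = ½Σcz², for ion concentrations c and charges z. About half the Tris is protonated, chloride balances it, and sorbitol is neutral. Thus I ≈ ½(5 + 5) = 5 mM, some thirtyfold below physiological. R may consequently include a buffer handicap.

It follows that the reference should start with salt: 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8 give I ≈ 143 mM in the final mixture. Reconfirm adsorption and epitopes, standardize handling, and choose the reference by antibody response over a hundredfold dose range at fixed aluminum. Salt's influence on k rests on sparse evidence, so include an unsalted line to measure it for this protein.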